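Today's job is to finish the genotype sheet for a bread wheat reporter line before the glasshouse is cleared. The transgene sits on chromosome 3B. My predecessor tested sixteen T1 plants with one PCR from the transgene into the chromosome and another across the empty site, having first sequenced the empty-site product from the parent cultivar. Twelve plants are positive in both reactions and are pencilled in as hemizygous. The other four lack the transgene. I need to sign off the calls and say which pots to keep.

A primer pair can be specific only for as long as its perfect template is there to win the competition. The parent cultivar has intact 3B copies. A homozygote has none short enough to amplify, which may let 3A or 3D produce an identical-looking band. The parent's sequence therefore cannot vouch for these twelve. I need reads of their own empty-site products before any carrier is thrown out.

My order of work is as follows.

1. I align 3B with its homeologs and any paralogs. The primers should end on bases unique to 3B and enclose further differences that identify the product.
2. I attempt both transgene junctions and record any failure.
3. I check the family. One carrier in three should be homozygous, and missing them all has probability (2/3)^12, below 1%.
4. I sequence the twelve bands and set them against all three subgenomes and the chromosomal portion of the junction read. A 3B read supports the pencilled call. A read with consistent 3A or 3D bases means a probable homozygote.
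5. If I find the wrong subgenome, I make primers with more 3' mismatches to it, moving outward if necessary. I accept them when the candidates go blank and their hemizygous sisters still amplify. I save one homozygote as a negative control, whose empty lane makes further sequencing unnecessary under those conditions.
6. If every read is 3B, homozygotes really seem to be missing, and the event becomes the suspect. A failed junction would fit a lethal deletion or rearrangement, though the evidence for that link is thin. I would recommend a different event and make no Mendelian predictions for this one.

For any plant that will found a stock, I also want junction PCRs on about 16 unselected selfed seedlings. All will be positive from a homozygote, whereas an ordinary hemizygote is exposed by a negative with 99% probability. Herbicide survival could reflect a second insertion, so I cannot use it instead.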